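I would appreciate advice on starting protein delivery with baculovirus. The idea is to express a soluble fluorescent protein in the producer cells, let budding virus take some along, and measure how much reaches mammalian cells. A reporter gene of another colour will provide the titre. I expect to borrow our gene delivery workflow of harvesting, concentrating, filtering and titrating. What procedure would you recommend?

Change the order so that filtration comes before concentration. Passing the concentrated virus through a filter sharply reduces delivery of passively loaded fluorescent protein, yet costs very little reporter titre. Your existing workflow is reasonable for DNA, but here it would give you a poor protein carrier with a reassuring number on the tube.

Begin with a 10-minute clarification at 4,000 × g, followed by 0.45 µm PVDF filtration of the dilute liquid. Collect the virus at 80,000 × g for 90 minutes. For every 35–38 mL spun, resuspend in 1 mL of ice-cold sterile PBS at pH 7.4. This yields stocks that deliver both the protein and the gene well.

Add a protein readout to your routine, since titre cannot stand in for it. With mCherry cargo and an eGFP reporter, for example, measure the cells by flow cytometry at 4–8 hours for red and 24 hours for green.

Write your protocol with aseptic handling from the early filtration onwards, and make resuspension its last preparation step.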